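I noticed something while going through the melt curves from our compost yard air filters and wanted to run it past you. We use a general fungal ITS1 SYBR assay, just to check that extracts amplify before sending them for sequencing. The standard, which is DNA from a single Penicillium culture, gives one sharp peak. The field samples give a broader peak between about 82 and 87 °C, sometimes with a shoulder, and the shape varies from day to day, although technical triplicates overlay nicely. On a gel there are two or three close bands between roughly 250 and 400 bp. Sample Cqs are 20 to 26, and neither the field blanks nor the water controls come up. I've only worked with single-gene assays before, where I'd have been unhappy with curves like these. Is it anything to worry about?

No, that's what a general ITS assay should look like on a mixed community, and I'd send the extracts for sequencing.

ITS1 varies in both length and GC content between fungi. Your Penicillium standard gives essentially one product and so one sharp peak, whereas compost air gives many, whose melts overlap into broad peaks and shoulders. The close gel bands reflect the same variation. Matching triplicates show that the profiles are reproducible, and daily changes are expected as the weather and yard activity alter what is airborne.

Primer dimers would usually melt lower and run below about 100 bp, and your Cqs of 20 to 26 with clean blanks show that you have plenty of amplifiable fungal DNA. For future batches, keep judging extracts on Cq, plausible band sizes and clean controls, without requiring a single peak. If the facility size-selects its libraries, tell them your band range so that they keep all of it.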